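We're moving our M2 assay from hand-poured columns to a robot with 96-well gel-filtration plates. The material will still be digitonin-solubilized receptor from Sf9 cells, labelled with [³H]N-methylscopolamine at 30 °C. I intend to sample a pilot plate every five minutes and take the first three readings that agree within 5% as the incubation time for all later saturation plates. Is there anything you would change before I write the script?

Change the stopping rule. Binding in this material tops out at roughly 20 minutes, and closely spaced readings across that summit can easily agree within 5%. It then falls considerably before holding steady from hour 9 through hour 21. Your script could lock in a time that overstates final binding, whichever device performs the separation.

1. Seal the plates against evaporation and schedule 15 hours at 30 °C.
2. Spread the concentrations around the expected Kd of about 10 nM, with matching atropine wells for nonspecific binding.
3. Stagger the starts so that each plate reaches gel filtration at the same age.
4. Use the pilot plate to sample near Kd at 20 minutes and 1, 3, 9, 15, and 21 hours. Have the script judge agreement among the last three readings.

Don't let the software reject the early drop as receptor decay, since continuing inactivation would not leave a lasting plateau. Don't substitute a timer based on the off-rate either, because dissociation looks like an ordinary single exponential despite the overshoot. Fit the 15-hour plates, and export Kd and apparent Bmax.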